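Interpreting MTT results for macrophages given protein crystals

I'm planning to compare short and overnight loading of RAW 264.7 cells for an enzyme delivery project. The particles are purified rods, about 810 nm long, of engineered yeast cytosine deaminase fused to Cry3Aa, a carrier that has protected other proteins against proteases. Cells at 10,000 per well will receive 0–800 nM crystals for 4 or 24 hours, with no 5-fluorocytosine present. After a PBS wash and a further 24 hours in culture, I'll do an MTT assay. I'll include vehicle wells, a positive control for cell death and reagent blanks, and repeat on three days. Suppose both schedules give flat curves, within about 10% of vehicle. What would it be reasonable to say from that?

MTT reduction reflects the number of living cells and their metabolic activity. Without 5-fluorocytosine, the enzyme has no prodrug to convert, so this experiment tests how well the cells tolerate the crystals themselves.

Macrophages can change their metabolism after engulfing particles, which raises the possibility that more signal per cell could conceal some cell loss. To give flat curves, though, the two effects would have to cancel at every dose and at both loading times, which is unlikely. Washing removes most free crystals, the blanks account for reagent background, and the extra 24 hours gives delayed death or slowed growth time to appear in this rapidly dividing line.

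Provided the death control gives the expected drop, it is reasonable to say that **the crystals caused no appreciable cytotoxicity by MTT in RAW 264.7 cells at up to 800 nM, after either 4 or 24 hours of exposure and a further day in culture**. Both schedules are acceptable on viability grounds, so choose between them by how much active enzyme they load.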